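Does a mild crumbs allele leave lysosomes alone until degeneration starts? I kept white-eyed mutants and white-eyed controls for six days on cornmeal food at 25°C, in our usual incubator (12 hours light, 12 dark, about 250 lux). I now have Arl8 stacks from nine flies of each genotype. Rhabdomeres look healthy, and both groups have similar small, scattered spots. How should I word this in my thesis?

Your controls have scattered spots where Arl8 should form rows near the rhabdomere bases. That suggests 250 lux is too dim, and because the mutant's change also needs light, your negative is inconclusive. Repeat for five days with 12 hours at 2,100–2,500 lux, measured at the vials, and 12 fully dark hours. This cycle spares the mutant retina for ten days, whereas constant light erases the difference. The settings come from one allele and the minimum brightness is unknown, so confirm control rows and intact rhabdomeres before comparing spot size and intensity.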